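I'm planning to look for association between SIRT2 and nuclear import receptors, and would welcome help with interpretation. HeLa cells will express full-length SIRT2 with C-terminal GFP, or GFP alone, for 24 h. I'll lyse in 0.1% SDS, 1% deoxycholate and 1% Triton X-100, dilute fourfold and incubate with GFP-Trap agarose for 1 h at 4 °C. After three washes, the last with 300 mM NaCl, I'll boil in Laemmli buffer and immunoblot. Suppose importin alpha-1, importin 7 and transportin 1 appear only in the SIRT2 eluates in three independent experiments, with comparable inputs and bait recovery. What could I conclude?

If this result proved misleading despite clean controls, one explanation would be a property unique to the fusion, since GFP alone cannot reveal tag-induced misfolding of SIRT2. The tag would have to expose a surface that retains several import receptors through detergent and 300 mM salt. GFP usually folds independently, however, and SIRT2's C-terminus is a flexible extension outside its catalytic core. Creation of such a surface is therefore unlikely, while masking a site would tend to lose interactions.

The other unseen step is lysis, which mixes compartments, dissipates the Ran gradient and might loosen the bait. Wholly artificial binding would require new access or substantial unfolding. SIRT2 and these receptors already share the cytoplasm, and dilution leaves only 0.025% SDS in mixed micelles with 0.25% each of deoxycholate and Triton. These conditions are more likely to remove weak partners than to create them.

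The result would support a reproducible, SIRT2-dependent association of expressed SIRT2-GFP with importin alpha-1, importin 7 and transportin 1 in HeLa extracts, unexplained by GFP or the beads. They become credible candidates for mediating SIRT2 import. Direct binding, association at endogenous levels and a functional role in import would each need separate experiments.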